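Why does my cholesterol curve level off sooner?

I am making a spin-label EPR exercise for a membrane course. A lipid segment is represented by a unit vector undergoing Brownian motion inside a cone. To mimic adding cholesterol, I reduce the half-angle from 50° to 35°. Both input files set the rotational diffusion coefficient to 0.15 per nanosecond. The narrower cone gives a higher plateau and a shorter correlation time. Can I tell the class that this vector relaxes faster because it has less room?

The usual reading is that tighter confinement shortens relaxation, which can fail when diffusion changes too. In atomistic fluid DPPC, cholesterol can order the upper chain while slower diffusion leaves its correlation time about the same. Reports vary, so check by fitting order and time separately if you move to such data.

Your inputs, however, use one diffusion coefficient, so nothing offsets the narrowing. Go ahead with your explanation. The vector explores a smaller angular range at the same diffusion rate and reaches its plateau sooner, just as the cone model predicts.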